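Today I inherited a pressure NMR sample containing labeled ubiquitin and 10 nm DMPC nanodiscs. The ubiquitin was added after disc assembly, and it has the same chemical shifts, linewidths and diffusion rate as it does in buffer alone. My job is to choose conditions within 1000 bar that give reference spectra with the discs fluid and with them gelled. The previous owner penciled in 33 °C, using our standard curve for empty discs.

I first need to decide whether that curve describes these discs. It can fail when a protein sits in the bilayer and keeps neighboring chains disordered, delaying gelation by something like 600 bar. This ubiquitin tumbles and diffuses freely, with no sign of binding. The discs are therefore empty as far as the lipids are concerned, and I can use the curve as it stands.

1. I will estimate the midpoint from P ≈ s(T − Tm). With a slope of 60 bar/°C and a melting temperature of 25 °C, I get about 480 bar at 33 °C. No protein term belongs in this calculation.

2. I will keep the proposed temperature. It puts the transition near the center of the available range and lies within the 25–35 °C interval where these approximate numbers are useful.

3. I will raise the pressure in 100 bar steps, wait 15 minutes after each, and record a proton spectrum. The sigmoidal inflection in acyl-chain intensity will give the actual midpoint. If the signals never drop, I will cool a little, and if they are weak from the outset, I will warm a little.

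4. I will make the routine checks that the drop is gelation, since a featureless decline would not show that. Going to 35 °C should move the inflection up by roughly 120 bar, and discs of a low-melting unsaturated analog should have none.

5. I will label spectra well below the inflection as fluid and those well above it as gel. Ambient pressure and about 900 bar should make a suitable pair.

6. I will collect the ubiquitin reference spectra at those two pressures. Compression moves protein peaks on its own, so I will compare any changes with ubiquitin in buffer at matching pressures.

The penciled plan is sound, and I can book the spectrometer for 33 °C.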